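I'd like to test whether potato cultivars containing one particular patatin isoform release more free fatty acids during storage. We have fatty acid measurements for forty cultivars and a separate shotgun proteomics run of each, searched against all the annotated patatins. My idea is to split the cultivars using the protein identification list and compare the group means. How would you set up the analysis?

Rebuild the groups first. Cultivars lacking one patatin gene can still yield several of its "unique" peptides, so the identification list may put negatives among your positives and blur a real difference. Requiring no peptides could empty the negative group.

Map peptides exclusive to the isoform onto its mature sequence. For each cultivar, divide the residues they cover by the residues they cover across the whole panel. Plot this fraction against the mean count of non-overlapping exclusive peptides, ideally including a known negative.

Draw cutoffs between the clusters. Strong, nearly complete signal marks presence, and weak, patchy signal marks probable absence. Set ambiguous cultivars aside, and check that an abundant patatin common to all stays steady. Verify some assignments by sequencing, as their error rate is unknown.

Then compare fatty acids between groups. If the plot is continuous or exclusive peptides are too few, relate fatty acids to abundance instead.

This works for separate runs. In mixed tandem mass tag batches, negatives can look fully covered, so you would need intensity comparisons with same-batch negatives and independent confirmation.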